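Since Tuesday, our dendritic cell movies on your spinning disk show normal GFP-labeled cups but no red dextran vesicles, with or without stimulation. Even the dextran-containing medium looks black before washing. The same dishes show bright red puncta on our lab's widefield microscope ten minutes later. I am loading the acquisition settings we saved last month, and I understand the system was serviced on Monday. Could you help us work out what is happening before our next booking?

The likeliest explanation is that Monday's service changed something in the red light path, so your saved settings no longer select the right hardware. The widefield puncta show that the cells are taking up dextran, and black medium points to the microscope, unless yours is a pH-sensitive dextran, which is normally dim outside cells.

My first suspect is a changed filter wheel, dichroic or laser assignment. Build a fresh red channel from the current configuration, using 561 nm excitation, a dichroic that supports it and an emission filter around 600 nm for a rhodamine-type dye. If that works, save it under a new name and retire the old settings. Next is the 561 nm laser itself, which may be switched off, shuttered or poorly coupled into the fiber. Finally, if red normally goes to a second camera, the splitter or port may have been left in the wrong position.

Ten minutes with a red fluorescent slide or multicolor beads should separate these, with no cells needed. Focus in green if possible, then try the old and new red channels at 100 to 200 ms and moderate power, with the display autoscaled. Watch for yellow-green light on a piece of paper at the sample position, without looking into the beam or bypassing interlocks. No light with either setting suggests the laser or its delivery, while light with a black image suggests the emission filter or camera routing.

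Please send us the results, your settings file and one raw movie from before and after Monday, so we can compare the metadata with the service record. If the fresh channel also fails, we will need to check the hardware, so please leave any realignment to us.

Until the test slide works, use the widefield for live movies, or fix samples for later if your dextran is fixable. Once red is back, check channel alignment with beads and rerun your controls, since intensities may differ from last month's.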